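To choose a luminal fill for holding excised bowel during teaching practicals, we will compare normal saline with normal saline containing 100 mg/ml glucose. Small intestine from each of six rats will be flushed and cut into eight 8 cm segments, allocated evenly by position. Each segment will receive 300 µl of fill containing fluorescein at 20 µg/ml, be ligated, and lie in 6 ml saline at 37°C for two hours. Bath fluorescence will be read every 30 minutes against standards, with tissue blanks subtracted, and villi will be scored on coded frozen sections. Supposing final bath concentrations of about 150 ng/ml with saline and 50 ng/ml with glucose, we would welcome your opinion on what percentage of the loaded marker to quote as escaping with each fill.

Quote about 15% escaping with saline and about 5% with glucose in saline, over two hours at 37°C.

Each segment receives 0.3 ml at 20 µg/ml, which is 6 µg of fluorescein. With saline, 150 ng/ml in a 6 ml bath amounts to 0.9 µg, or 15% of the load. With glucose, 50 ng/ml amounts to 0.3 µg, or 5%. The glucose fill thus lets about one third as much marker reach the bath, a difference of ten percentage points.

The added glucose is about 555 mM, which nearly triples the fill's osmolality and will draw water into the lumen. Could that upset these figures? Dilution inside the segment does not change the mass originally loaded, and the bath would lose roughly a few hundred microlitres, about a tenth of its volume at most. That would move 5% no lower than about 4.5%. Osmotic effects may well contribute to the lower escape, but the marker is retained whichever mechanism is responsible. You are choosing between fills and reporting leakage, so you do not need to separate osmotic from metabolic effects.

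Describe the values as the percentage of loaded fluorescein recovered in the bath at two hours. Average the four segments per fill within each rat, then report the mean and spread across the six rats. On marker retention, the glucose fill is the better choice.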